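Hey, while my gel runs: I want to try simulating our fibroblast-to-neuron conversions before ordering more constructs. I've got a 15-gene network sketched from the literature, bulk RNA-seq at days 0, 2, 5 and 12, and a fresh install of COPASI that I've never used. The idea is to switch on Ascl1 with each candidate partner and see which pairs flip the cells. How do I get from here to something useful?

Start with Ascl1 and four or five core genes, since four time points won't constrain all 15. In COPASI, give each a Hill-type production reaction and first-order decay, scale expression to its maximum, and add each construct as a switchable production term. Start genes already expressed at day 0 at each parameter set's uninduced fibroblast steady state, since repressors starting at zero could allow false flips. Use Time Course to check that fibroblasts stay put without induction.

Fit your RNA-seq with Parameter Estimation, using particle swarm, and keep about 20 good fits. Add candidates with their literature links, test pairs with Parameter Scan, and favour those that keep neuronal genes on after induction stops across most fits.

Bulk data mix converting and stalled cells, so treat this as a shortlist, and check that known helpers such as Myt1l score well before ordering. For a quicker first pass, try all 15 genes as Boolean rules in MaBoSS.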